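In detergent at 4°C, even a protein loosely held in membrane rafts stays insoluble, so a strain with weakened association looks normal. At 37°C, firmly held protein dissolves too. The difference emerges in between, often near 20°C.

Similarly, a Borrelia mutant that colonises poorly can match its parent in immunodeficient mice, probably because both approach the greatest burden the host supports. A smaller inoculum separates them. In both cases, a test that the weak can pass conceals their weakness.

**Exercise**

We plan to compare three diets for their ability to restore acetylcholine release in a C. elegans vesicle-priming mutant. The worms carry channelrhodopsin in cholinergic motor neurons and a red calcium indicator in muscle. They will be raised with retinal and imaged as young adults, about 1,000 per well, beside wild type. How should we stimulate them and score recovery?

**Solution**

Muscle calcium is a downstream response that feeble release might still drive fully. Its peak corresponds to the cold extraction or the generous inoculum, and the mutant to the weak strain that passes. Priming mutants can indeed peak normally, probably because their muscle becomes more excitable. With no gap to close, a helpful diet would seem useless.

Here the revealing condition is longer stimulation, which the analogies could not tell us: these mutants fatigue early. Record a baseline, illuminate for 120 seconds, subtract the blue-light offset and divide each trace by its own peak. Try the mean over 90–120 seconds as an index, validating it on fresh controls. Use three independent replicates, and check that peaks are neither weak nor delayed. A helpful diet should shift the decline toward wild type.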